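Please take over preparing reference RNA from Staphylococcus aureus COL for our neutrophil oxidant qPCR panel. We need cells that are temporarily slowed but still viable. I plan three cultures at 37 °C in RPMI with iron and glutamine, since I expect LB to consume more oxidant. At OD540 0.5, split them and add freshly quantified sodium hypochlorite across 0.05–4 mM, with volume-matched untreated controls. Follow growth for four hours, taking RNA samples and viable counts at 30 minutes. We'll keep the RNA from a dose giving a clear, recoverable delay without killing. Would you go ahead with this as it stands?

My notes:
RPMI should consume less oxidant than LB, but it is hardly inert. Methionine and cystine will take up hypochlorite quickly, and glutamine and the other amino acids supply several millimolar amine. Could that swallow the whole series? The sulfur compounds are present at only tenths of a millimolar, so I expect the lowest doses to do little, while 4 mM should comfortably exceed that sink. An eightyfold range has a good chance of spanning the transition, and we are choosing by biological effect anyway.

Much of the remaining oxidant will become chloramines, so the cells will not experience the nominal dose as free hypochlorous acid. That would matter for a claim about one chemical species. We need reference RNA for a neutrophil oxidant panel, though, and chloramines are themselves products of neutrophil chemistry that provoke overlapping thiol stress responses. I see no reason to move into buffer, which would add starvation and remove the growth readout.

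Could partial killing followed by survivor outgrowth pass for a recoverable delay? By optical density alone it could, but viable counts are taken alongside the RNA. I can read them against the untreated split, remembering that the control will have grown somewhat in thirty minutes. Substantial killing should be distinguishable from that modest gap, particularly across three cultures.

Timing also looks reasonable. At OD540 0.5, COL in iron-supplemented RPMI should have enough growth left to show a pause and restart, and the untreated curves will show where the medium runs out. A dose causing a clear delay should still have its stress response engaged at thirty minutes, while four hours leaves room for recovery. Because RNA is collected across the series, the sample we keep comes from the very culture whose behaviour qualified it.

I am going ahead as written. I cannot predict the winning concentration, but I think it likely that this titration will deliver suitable RNA.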